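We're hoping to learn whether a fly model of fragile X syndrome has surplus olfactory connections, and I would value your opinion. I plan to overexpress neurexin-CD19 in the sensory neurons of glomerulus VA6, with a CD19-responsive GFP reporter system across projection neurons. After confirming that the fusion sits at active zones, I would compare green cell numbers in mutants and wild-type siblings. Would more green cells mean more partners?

You could end up reporting unconnected cells as surplus partners. Even at active zones, overexpressed neurexin fusions can label other glomeruli's neurons, likely because some ligand also lies beyond synapses. I would start with synaptobrevin and syndecan fusions, which label uniglomerular neurons only in donor glomeruli. Still, labs' results disagree, so test all three in 10–20 wild-type lobes each, counting labeled uniglomerular neurons inside and outside VA6 against driverless controls. Neurexin would win me back by labeling known partners with only background elsewhere. Compare genotypes only with a ligand meeting that standard.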